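A label near a working surface can disrupt its carrier's interactions, and the carrier then gets the blame. An algal proton pump with a tag directly on its C-terminus may give no current in frog egg cells, although the pump itself is sound. Whether the tag obstructs pumping or surface delivery is unresolved.

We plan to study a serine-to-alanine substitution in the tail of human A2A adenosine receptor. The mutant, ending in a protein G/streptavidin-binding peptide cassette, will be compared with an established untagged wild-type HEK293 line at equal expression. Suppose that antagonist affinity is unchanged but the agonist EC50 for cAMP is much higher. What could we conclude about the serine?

The test protein carries an addition that its reference lacks, so any interference will be charged to the feature under study. Just as the pump is wrongly called inactive, the serine could wrongly be called necessary for efficient signalling.

Even on wild-type A2A, this C-terminal cassette raises the EC50 about 20-fold while sparing antagonist binding, probably by disturbing Gs coupling. A long tail is no assurance of tolerance. Rebuild both mutant and wild type with the cassette on the short N-terminus, where it preserves wild-type signalling although the receptor has no signal peptide. Compare full cAMP curves in about three expression-matched clones of each, alongside untagged cells. Attribute to the substitution only the shift that remains.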